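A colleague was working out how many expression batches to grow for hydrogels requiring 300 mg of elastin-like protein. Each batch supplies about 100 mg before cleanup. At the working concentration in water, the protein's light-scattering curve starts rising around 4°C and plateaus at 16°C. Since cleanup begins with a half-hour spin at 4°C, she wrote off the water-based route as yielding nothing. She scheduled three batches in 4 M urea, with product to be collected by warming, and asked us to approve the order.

Revise the order, because 4 M urea may prevent precipitation on warming. Water remains workable, since protein just beginning to aggregate can stay mostly in the supernatant, although losses grow with spin time. Try a 2-minute cold spin first. Budget supernatant mass as input × (1 − loss), provisionally 80 mg per batch, against 65 mg after half an hour. That means at least four batches, before later losses. These allowances come from a single construct, so check contaminant removal and product in both fractions by gel before ordering.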